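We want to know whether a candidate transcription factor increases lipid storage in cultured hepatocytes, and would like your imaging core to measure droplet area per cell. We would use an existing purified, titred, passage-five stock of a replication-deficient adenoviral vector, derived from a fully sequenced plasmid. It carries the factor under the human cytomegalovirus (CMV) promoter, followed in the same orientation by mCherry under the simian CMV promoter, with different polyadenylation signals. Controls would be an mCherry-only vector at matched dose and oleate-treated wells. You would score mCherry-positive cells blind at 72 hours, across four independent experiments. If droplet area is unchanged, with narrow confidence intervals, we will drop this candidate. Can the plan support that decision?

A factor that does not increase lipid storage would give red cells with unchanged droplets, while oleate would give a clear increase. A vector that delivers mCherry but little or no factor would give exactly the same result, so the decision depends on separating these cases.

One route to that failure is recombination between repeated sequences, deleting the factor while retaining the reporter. Here the factor lies between two related promoters facing the same way, so the issue is whether human and simian CMV differ enough to prevent it. That cannot be settled by inspecting the design. Experimental evidence indicates that they may not: despite considerable divergence, they can recombine during adenoviral growth, and a handful of passages can leave intact genomes a small minority. How widely this holds across inserts is poorly documented, but a passage-five stock cannot be presumed intact.

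The product would keep one hybrid promoter and mCherry. It would count towards the titre and label cells for scoring, while the sequenced plasmid remained perfectly correct. Different polyadenylation signals do nothing to stop a crossover between promoters. Oleate, blinding and the matched vector would all behave as expected, and four experiments from one stock would repeat the same false negative.

As it stands, the plan does not justify discarding the factor. Digest DNA from the purified stock beside the parental plasmid, using enzymes that release the factor's gene as its own fragment. A weakened fragment or new bands would call for remaking the vector with EF1α in place of one CMV promoter. Imaging should proceed only with virus shown to retain the gene at the passage used.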